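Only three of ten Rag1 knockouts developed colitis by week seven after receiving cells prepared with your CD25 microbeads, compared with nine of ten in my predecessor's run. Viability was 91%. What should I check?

Check Treg carryover first. Your viability is fine, but it says nothing about depletion, and a small residual population can expand enough to protect recipients. Stain mesenteric nodes or blood from healthy and sick mice for TCR beta, CD4 and Foxp3, and map the cases by cage.

- If healthy mice have plenty of T cells and more Tregs than sick ones, incomplete depletion is likely. On a trial preparation, measure Foxp3 before and after separation, aiming for about 1% or less of CD4 cells. CD25 staining alone can mislead because the depletion antibody may mask its epitope. Scale reagents to the total cell count, follow the datasheet's incubation time and temperature, check expiry, and stay within column capacity. Passing the negative fraction over a second, fresh column often helps.
- If healthy mice have few T cells, suspect dose or delivery. The usual dose is 400,000 to 500,000 purified CD4-positive, CD25-negative cells. Keep them cold, recount just before injecting and remix between mice. Intraperitoneal injections can miss unnoticed, so look for a pattern by operator or injection order.
- If engraftment is good and Tregs are scarce, suspect the microbiota, especially if the three cases shared a cage. Compare supplier, room, diet, antibiotics and Helicobacter status with your predecessor's run. Mixing bedding for two to three weeks before transfer reduces cage differences, but lost flora may mean sourcing mice from a permissive colony.

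Also compare your protocol with your predecessor's actual records, looking for a CD4 enrichment, second column or sorting step that never reached the written method. If you inject CD25-depleted whole splenocytes, check whether you gave more cells. Around 40 million can protect despite good depletion, because a large conventional CD4 pool rebuilds regulation with help from B cells and residual Tregs. The threshold may vary by colony, so if your dose was high, pilot about 20 million beside it.

If your endpoints allow, keep the seven healthy mice until weeks ten to twelve, since they may just be slower. Faecal lipocalin-2 can reveal inflammation before weight loss, and histology will settle it.

Should Foxp3 remain high after two columns, sort CD45RB-high, CD25-negative CD4 cells instead, because CD25 beads cannot remove Tregs that lack CD25.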